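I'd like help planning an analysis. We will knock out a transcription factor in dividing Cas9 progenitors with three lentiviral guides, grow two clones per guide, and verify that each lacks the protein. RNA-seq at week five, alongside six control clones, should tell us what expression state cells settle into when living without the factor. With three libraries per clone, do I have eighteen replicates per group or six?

Five weeks is a long unobserved stretch, in which cells can undo their first reaction to a perturbation. That matters when the first reaction is what you want. In edited pools, changes present around day 4 can be gone by day 7, perhaps because functional cells take over or knockouts adjust. Not every lab finds this, so a search for targets calls for checking early days.

Your question is about the adapted state, for which late sampling is appropriate. Any compensation belongs in your answer, and verified null clones contain no functional competitors.

Go ahead at week five, with six replicates per group. Libraries from one clone aren't independent, so sum their counts, compare knockout clones with control clones, and give most weight to changes that agree across all three guides.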